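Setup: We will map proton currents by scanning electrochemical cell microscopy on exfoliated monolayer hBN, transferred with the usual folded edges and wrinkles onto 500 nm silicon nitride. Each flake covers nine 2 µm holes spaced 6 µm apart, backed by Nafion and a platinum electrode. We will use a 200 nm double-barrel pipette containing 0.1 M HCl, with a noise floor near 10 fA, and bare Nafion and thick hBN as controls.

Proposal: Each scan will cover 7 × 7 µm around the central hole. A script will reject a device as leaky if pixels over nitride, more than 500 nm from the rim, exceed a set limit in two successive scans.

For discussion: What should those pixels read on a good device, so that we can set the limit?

Half a micron of silicon nitride should pass no measurable proton current, and hBN has no useful electronic conduction along the sheet. Where the flake lies flat, we therefore expect the current to the platinum to settle at zero, within our 10 fA noise. The current between the barrels is a separate signal and will flow regardless.

The geometry protects that expectation fairly well. A meniscus about 200 nm wide should not reach a hole from 500 nm away unless it spreads badly. The neighbouring rims are 5 µm from the centre and our scan extends only 3.5 µm along each axis, so we will not land on them. Charging should decay if we read late in each contact, and random spikes are unlikely to repeat at one pixel.

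However, our flakes will not lie flat everywhere. A wrinkle or fold can leave a channel between hBN and nitride, and with nine holes beneath each flake, some channels may open onto hydrated Nafion. If they hold water, protons could cross intact hBN at the wrinkle and travel underneath to a hole, including one outside the scan. It would take very little conduction, since 100 mV across a teraohm gives 100 fA. We cannot say whether our wrinkles will be wet enough, but if they are, a good device could show lines of current well beyond the rim.

Those lines would recur in the second scan, so the script would reject the device. We would then risk discarding intact flakes for having wrinkles, which may be among the most permeable places we want to map. Leakage through cracked nitride or around the chip is more likely to show as current unrelated to wrinkles or as a generally raised background. Thick hBN cannot settle the distinction, because it blocks the initial crossing, and bare Nafion only shows that the circuit works.

We should set the limit at about 50 fA from the baseline, five times the noise, and keep the two-scan rule, but apply it only where the hBN lies flat on nitride. To define those pixels independently of current, we should take an AFM image beforehand and mask wrinkles and folds with the same 500 nm margin.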